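Read hastily, weak labelling of ketones in river organic matter would tell me to add reagent. But a large excess of the aminating reagents gives almost as little product as too small a dose. Nobody knows why the middle dose wins.

My yeast reading is similar. A receptor directs destruction of a tagged protein, yet very strong receptor expression can leave more target behind, possibly by occupying target and disposal machinery separately. The mechanisms needn't match, but both outputs rise and then fall.

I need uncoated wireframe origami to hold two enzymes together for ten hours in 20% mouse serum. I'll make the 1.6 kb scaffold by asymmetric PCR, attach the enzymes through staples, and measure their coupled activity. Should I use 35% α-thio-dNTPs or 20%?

Choosing 35% assumes that more input keeps paying, which is just what fails once an excess starts interfering. Thio nucleotide is my reagent dose or receptor level, and intact frames are my output. I'd lose more frames than necessary and might blame the enzymes.

The analogies can't locate the peak, but for these particles it lies near 15–20%, roughly doubling ten-hour survival to about half. Folding gives way well before PCR does, being impaired at 35% and poor at 50%, possibly from weaker pairing. Extra staples don't visibly repair it. I'll use 20%, meaning 40 µM thio plus 160 µM normal for each nucleotide, and compare folding with an unmodified control by microscopy before attaching enzymes.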